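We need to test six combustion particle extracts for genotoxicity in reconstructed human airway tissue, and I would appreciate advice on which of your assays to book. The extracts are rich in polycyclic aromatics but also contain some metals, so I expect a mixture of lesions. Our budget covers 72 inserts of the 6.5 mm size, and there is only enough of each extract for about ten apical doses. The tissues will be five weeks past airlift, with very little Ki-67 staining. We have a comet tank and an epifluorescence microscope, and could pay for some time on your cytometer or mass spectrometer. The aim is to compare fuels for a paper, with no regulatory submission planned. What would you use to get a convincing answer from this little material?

I would book the alkaline comet assay with repair inhibitors, adding Fpg slides. Hydroxyurea and cytarabine (HU/AraC) turn excision of bulky adducts into measurable breaks, while Fpg reveals oxidised purines from metals and quinones. Skip micronuclei, because your tissues divide too little.

Use one dose per extract to check the intended top concentration by TEER and LDH release. Then do three independent runs, each with a low and high dose with inhibitors and a high dose without. That takes 60 inserts, leaving four per run for vehicle and benzo[a]pyrene (about 0.6 µg/cm²), each with and without inhibitors.

Apply about 20 µL apically for 24 hours to allow CYP1A1 induction, keeping DMSO at or below 0.5%. Start with 0.25 mM HU and 2.5 µM AraC basolaterally throughout, since the usual 1 mM and 10 µM can raise background in differentiated airway tissue. Tolerance may vary between tissues, so confirm that your first control set responds before committing extract. If vehicle with inhibitors exceeds 20 to 30% tail DNA, lower them further or try adding them for only the last four hours.

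Split each inhibitor-free suspension between Fpg and buffer slides, with bromate-treated cells as the enzyme control. Score 100 to 150 comets blind, treat the insert as the replicate, and compare fuels per mass of particles extracted.

Freeze leftover cells for CYP1A1 qPCR and, if DNA yield permits, mass spectrometry of benzo[a]pyrene adducts. Gamma-H2AX cytometry is a cheaper second endpoint, but will not identify the lesion.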